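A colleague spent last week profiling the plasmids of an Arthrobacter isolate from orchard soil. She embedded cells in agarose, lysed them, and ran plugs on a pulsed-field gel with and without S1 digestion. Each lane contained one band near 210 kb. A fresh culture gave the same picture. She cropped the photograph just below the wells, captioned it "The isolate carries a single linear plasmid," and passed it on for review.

The caption claims more than the gel shows. Large circles can be trapped in the well until S1 linearizes them. A circle near 210 kb would then run on top of a linear plasmid of that size, giving exactly this picture on every repeat. Linearity is also unproven, since some circles band without treatment. Laboratories differ in whether they see circles retained, so she needs to test her own isolate.

For now, the caption should read, "At least one plasmid of approximately 210 kb is present, possibly linear; a co-migrating plasmid cannot be excluded." An exact count requires the following work.

1. Inspect uncropped, equally loaded lanes. Brightening or broadening after S1 is only a hint, because intensity also depends on loading and copy number.
2. Sequence the genome and follow up all contigs that join neither the chromosome nor a known plasmid, starting with those bearing replication genes. Depth alone does not separate replicons.
3. Amplify outward from the ends of each possible circle and sequence across the join.
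4. Make a probe unique to each replicon, exclude cross-hybridization, and blot both lanes with their wells. This matters most, because the region she cropped is where a hidden circle would be. Its probe would mark the untreated well and the S1 band, whereas a freely migrating plasmid's probe would mark both bands. A borrowed replication gene probe could miss a divergent plasmid.
5. Use a single cutter whose site is distant from any proposed ends. Circles yield one full-length fragment, and linear plasmids yield two shorter ones, though one probe may reveal only one. A retained circle should also stay in the well after a digest that cuts the chromosome but spares it.
6. Account for every assembled replicon on the gel. A contig well below 210 kb could still belong in this band, since linear plasmids can assemble short.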